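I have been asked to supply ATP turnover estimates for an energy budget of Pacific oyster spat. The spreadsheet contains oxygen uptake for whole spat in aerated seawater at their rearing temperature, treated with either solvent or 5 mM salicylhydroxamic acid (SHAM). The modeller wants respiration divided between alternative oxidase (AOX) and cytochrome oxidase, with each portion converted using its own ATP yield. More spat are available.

Each of these rates arises from everything in a living oyster that consumes oxygen, including anything the drug provokes. In unstressed animals with AOX, high-dose SHAM or cyanide alone can roughly double or triple uptake, and stress can erase or reverse that rise. Vehicle minus SHAM could therefore feed a negative AOX flux into the budget.

Reports differ among labs, so I will check whether our SHAM rates exceed vehicle, remembering that equal rates could hide opposing effects.

After a dose pilot, I need vehicle, SHAM, potassium cyanide (KCN) and both together, with about ten spat each, treatment blanks, and matched solvent, pH and timing. I will calculate rate(KCN) − rate(KCN + SHAM) as apparent AOX capacity and call the combined-treatment rate residual consumption.

Even that cannot supply the requested split. Capacity depends on SHAM's specificity and describes what AOX can carry with cytochrome oxidase blocked. I will tell the modeller that normal flux requires oxygen isotope discrimination, and that ATP turnover should meanwhile be a range with stated assumptions.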